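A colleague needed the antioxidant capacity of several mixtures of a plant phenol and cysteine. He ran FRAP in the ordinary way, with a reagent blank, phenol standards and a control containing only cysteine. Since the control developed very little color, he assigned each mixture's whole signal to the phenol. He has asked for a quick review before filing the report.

What stands out is a small thiol sharing the tube with a phenol. The pale control gives no reassurance, because twofold cysteine can roughly double a phenol's FRAP signal, and sometimes nearly quintuple it. Simple electron counting tends to underestimate this bias. To measure the phenol, he should first add about 2.5 moles of mercury(II) acetate per mole of cysteine, checking that a masked standard mixture matches the phenol alone within about 10%. Mercury is highly toxic and needs hazardous-waste disposal. For an additive total, he should use CUPRAC.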